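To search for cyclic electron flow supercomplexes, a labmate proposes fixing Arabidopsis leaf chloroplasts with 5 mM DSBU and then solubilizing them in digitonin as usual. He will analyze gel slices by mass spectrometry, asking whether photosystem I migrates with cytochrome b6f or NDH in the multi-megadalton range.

He could wrongly conclude that no supercomplex exists. Digitonin yields shrink as DSBU increases, and bands vanish at 5 mM, unless linking follows solubilization.

He should use 1 mM DSBU for 2 hours, then the normally unwelcome 1% SDS for 20 minutes, both at room temperature. Expect more protein and cross-links at 2–9 MDa than with mild detergents, a lightly tested advantage worth checking against a digitonin aliquot. Slow migration alone won't prove a supercomplex, since unfolding might cause it. He should switch to SDS and describe the sizes as apparent.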